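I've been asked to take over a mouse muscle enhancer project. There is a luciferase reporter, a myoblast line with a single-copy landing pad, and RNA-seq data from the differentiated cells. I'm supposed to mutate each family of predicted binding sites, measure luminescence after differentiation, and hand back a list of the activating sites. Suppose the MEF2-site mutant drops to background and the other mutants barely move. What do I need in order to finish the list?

That result would let me say the MEF2 sites are required. It wouldn't tell me whether I had taken away activation or let a repressor loose. Nor could I dismiss the quiet motifs, since removing a repressor's sites does little while that repressor is being held in check.

The case I have in mind is the even-skipped stripe 2+7 reporter in fly embryos. Stripe 2 vanishes when predicted Caudal sites are mutated and fades slightly when Hunchback sites are mutated, yet it is back when both are mutated. The sequences at the Caudal sites keep Hunchback from repressing. That isn't established for my muscle enhancer, so I'll have to test it directly.

First, I'll go through the RNA-seq and motif lists for a factor that is present in these cells, has sites in the enhancer and represses elsewhere. A flat single mutant won't disqualify it.

Second, I'll combine its site mutations with the MEF2-site mutations. This is the construct that matters most, and the original plan lacks it. I'll check the edits against overlapping motifs so that I know what else I might damage.

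Third, I'll put the wild type, both singles and the double into the same landing pad, then differentiate and assay them together.

Fourth, I'll ask two questions. Does the double recover the signal that the MEF2-site mutant lost? Does the candidate mutation alone raise the signal above wild type? A yes followed by a no means I infer that the sequences at the MEF2 sites block repression. Two yeses could simply reflect an ordinary repressor. If nothing recovers, activation and a different repressor both remain possible.

Last, I'll word the conclusion in terms of the sequences, since DNA is what I will have changed. For now, the column heading becomes "required for expression," and the double mutant goes into the first synthesis order.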